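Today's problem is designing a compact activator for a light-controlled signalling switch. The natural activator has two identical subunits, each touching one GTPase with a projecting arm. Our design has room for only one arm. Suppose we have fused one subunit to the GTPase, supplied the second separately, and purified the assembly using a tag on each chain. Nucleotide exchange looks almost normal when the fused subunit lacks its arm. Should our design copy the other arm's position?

Before you order any genes, ask what was in that cuvette. Two tags tell you that two chains were together on the resin. But an arm gripping the GTPase can also steady the whole assembly, even from outside the dimer interface. Cut it off, and the unfused subunit may leave afterwards. And what does that subunit make when it meets another? A wild-type dimer, with both arms, which may activate the GTPase from solution. You could discard the very arm you need.

So take the wild type, both single deletions and the double deletion. Keep early, stoichiometric fractions from the second column and gel-filter them cold. Then weigh every construct by size exclusion with multiangle light scattering, at the temperature and in the buffer of your assay. Free dimer, or material near double mass, disqualifies a construct as evidence.

Copy an arm only when the mutant carrying that arm alone stays both intact and active. If neither qualifies, the design waits.

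Rescue by escaped dimers is an inference, mind you. To see whether it is plausible, add increasing wild-type dimer to the double deletion and watch for recovery.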